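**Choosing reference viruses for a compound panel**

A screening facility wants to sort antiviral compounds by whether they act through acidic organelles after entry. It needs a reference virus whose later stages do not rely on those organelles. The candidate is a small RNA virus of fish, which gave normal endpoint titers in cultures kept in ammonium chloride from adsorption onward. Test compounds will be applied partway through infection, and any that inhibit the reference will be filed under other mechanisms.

Every assignment will depend on the reference, and this one has not yet qualified. Tolerating a weak base from the outset does not establish tolerance of the same dose introduced during exponential growth, which can depress infectivity, RNA and capsid production. If the candidate behaves this way, compounds that neutralize organelles will inhibit it and be misfiled. How widely this occurs is unknown, so each candidate needs its own test.

Determine its single-cycle kinetics in the screening cells. Introduce ammonium chloride into separate wells after adsorption, ahead of the exponential phase, in its middle, at its close and at plateau, including the time planned for screening. Use short intervals, as susceptibility may end within a sixth of a cycle. Give controls matching medium changes, harvest simultaneously, and express titer and RNA as log10(treated/control). A value of -1 means a tenfold reduction.

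Accept the reference only if all values remain near zero, a pH probe confirms neutralization, and bafilomycin agrees. Otherwise, choose another virus before classifying any compounds.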